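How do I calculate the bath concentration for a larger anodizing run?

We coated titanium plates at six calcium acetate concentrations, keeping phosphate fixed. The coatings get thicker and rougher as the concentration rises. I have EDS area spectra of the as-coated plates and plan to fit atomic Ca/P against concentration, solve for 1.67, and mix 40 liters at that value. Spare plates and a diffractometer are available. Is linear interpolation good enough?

Check the ratios before fitting anything. Spectra taken from above a rough coating can give Ca/P up to about 0.5 higher than a polished section does. On thin coatings, they also blend in the titania-rich inner layer. The discrepancy differs between coatings, so subtracting a constant will not rescue your curve, and you could mix the wrong bath. Sections give you a flat surface and control over the depth sampled.

1. Record thin-film diffraction patterns before cutting. Save your existing spectra and keep all six concentrations in contention.
2. Cut perpendicular to each coating, embed in conductive resin, grind, and polish with diamond followed by colloidal silica.
3. Take images to measure layer thicknesses and verify that the outer edge is intact.
4. Acquire at least three separate line scans per concentration, ideally on replicate plates, going outward from the metal at 12 kV and 5,000–10,000×. Collect about three points per micrometer on thick coatings and ten on thin ones. Adjacent points overlap, so they do not count as replicates.
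5. Find the outer layer, where titanium declines and calcium and phosphorus plateau. The surface is where those two fall away into resin.
6. Average the outermost 2 µm without voids or resin. Shorten the window if it touches the inner layer. For a coating about 1 µm thick, take 0.5 µm and accept some mixing.
7. Divide mean calcium atomic percent by mean phosphorus atomic percent for each scan, then report each concentration's mean and spread.

Now interpolate between concentrations that bracket 1.67, if any do, and verify with a small batch.

This approach tends to match diffraction better, but support is slim and absolute accuracy is unknown. Confirm hydroxyapatite in your patterns, because mixtures can hit 1.67 accidentally. Check by infrared for carbonate, which can raise the ratio. Also report your original readings, as wet polishing can remove soluble calcium salts.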